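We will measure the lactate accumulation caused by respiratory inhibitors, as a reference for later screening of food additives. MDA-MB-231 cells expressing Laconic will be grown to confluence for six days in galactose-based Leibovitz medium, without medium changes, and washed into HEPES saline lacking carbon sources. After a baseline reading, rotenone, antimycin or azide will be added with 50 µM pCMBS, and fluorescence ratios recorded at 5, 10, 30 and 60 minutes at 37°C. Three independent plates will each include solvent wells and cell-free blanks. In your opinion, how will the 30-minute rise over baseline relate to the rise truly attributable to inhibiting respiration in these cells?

The rise over baseline combines two interventions, because respiration and lactate export are blocked together. The main concern is that pCMBS could trap lactate made by basal glycolysis, raising the signal even with healthy mitochondria. In glucose-fed MDA-MB-231 cells, which can produce roughly millimolar amounts of intracellular lactate per minute, this would be serious.

These cells are in a different state. Galactose feeds glycolysis slowly, six days in unchanged Leibovitz medium favours oxidative metabolism, and the wash removes external substrate. As a rough estimate, a 2 pL cell consuming 1 to 2 fmol of oxygen per minute could oxidise 0.2 to 0.4 mM pyruvate per minute. The trickle from residual stores is likely to fit within that capacity. With mitochondria consuming pyruvate and reducing equivalents, there is little net lactate export for pCMBS to stop. To explain half of a 1 mM rise, a surplus of about 0.02 mM per minute would have to escape oxidation for the whole half hour, which is unlikely in cells short of fuel.

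The opposite concern is that too little carbon remains to give a response. However, just 0.5 mM of glucose equivalents in glycogen could yield about 1 mM lactate, well within Laconic's range. Inhibiting respiration removes the mitochondrial sink and stimulates use of those stores, while pCMBS retains the product. Exhaustion of stores may produce a plateau, so the reading reflects accumulation and need not be proportional to the degree of inhibition.

The 30-minute rise should therefore be close to the rise truly attributable to respiratory inhibition, with little contribution from pCMBS alone. Including pCMBS in the solvent wells would confirm this, and those wells should stay near baseline.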